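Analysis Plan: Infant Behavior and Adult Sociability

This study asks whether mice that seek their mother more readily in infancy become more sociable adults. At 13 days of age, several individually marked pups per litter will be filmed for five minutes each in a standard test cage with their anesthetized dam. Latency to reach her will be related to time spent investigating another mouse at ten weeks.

Infant latencies are produced jointly by attraction to the dam and by the pup's reaction to its surroundings. Where all the bedding is clean, maternal odor may be insufficient to keep most pups from freezing. An association with adult sociability could then reflect lasting fearfulness, and statistical adjustment could not recover approaches that never occurred.

Latencies will therefore be collected on an evenly mixed floor of 100 cc of clean corncob and 30 cc of soiled bedding from the subject's home cage. Sampling location and days since cage change will be matched across litters. The cage will be cleaned, dried and refilled with this mixture before each pup.

Because the ratio rests on limited experience, a pilot in separate untreated litters must show that most pups leave the start and reach the dam. Settings will then be locked.

The association will be estimated in a time-to-event model of infant latency, with adult investigation time as a covariate and a random effect for litter. Nonarrivals will be censored at 300 seconds. Immobility will be reported separately to help interpret any association.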